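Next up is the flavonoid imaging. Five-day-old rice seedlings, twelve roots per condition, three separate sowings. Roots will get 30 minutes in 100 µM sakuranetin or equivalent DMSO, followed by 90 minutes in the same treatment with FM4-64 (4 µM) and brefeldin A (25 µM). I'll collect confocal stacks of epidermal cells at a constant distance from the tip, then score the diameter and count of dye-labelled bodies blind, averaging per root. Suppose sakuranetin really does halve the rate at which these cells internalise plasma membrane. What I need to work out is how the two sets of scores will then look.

I start with what makes a body visible. FM4-64 enters the outer leaflet of the plasma membrane and reaches the interior by endocytosis, while brefeldin A hinders recycling and gathers endosomes and trans-Golgi network into clumps. Halving uptake therefore delivers less membrane and less dye to those clumps.

Could 90 minutes let the treated cells catch up? Partly, because the bodies also contain pre-existing and secretory membrane, and even slow uptake will label them. But with recycling inhibited, incoming membrane accumulates, so a sustained halving should leave a deficit. Geometry will compress it: even if body volume halved, diameter would fall by only about 21%. Count is less proportional still, since it depends on fusion and on which bodies are bright enough to see.

I also wonder whether sakuranetin could hinder aggregation or endosome movement. With uptake unchanged, that would give smaller bodies too, but I'd expect more scattered puncta and a similar total of internal dye. To overturn the prediction here, it would need a substantial second action on trafficking, and nothing given points to one. It limits what size alone proves, but is a weak reason to expect a different result. If sakuranetin did nothing at all, the groups should match, given equal DMSO, timing and position along the root.

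So I expect the sakuranetin roots to have smaller, dimmer bodies, with a similar or somewhat lower count as faint ones drop below detection. My rough estimate is a diameter reduction of 10 to 20%, with overlap between individual roots, and I wouldn't expect either score to halve. The plan should show the direction of the effect, though it won't measure the rate. I'd keep acquisition settings fixed and also extract internal fluorescence relative to plasma membrane fluorescence from the same stacks, which should fall if uptake is really reduced.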